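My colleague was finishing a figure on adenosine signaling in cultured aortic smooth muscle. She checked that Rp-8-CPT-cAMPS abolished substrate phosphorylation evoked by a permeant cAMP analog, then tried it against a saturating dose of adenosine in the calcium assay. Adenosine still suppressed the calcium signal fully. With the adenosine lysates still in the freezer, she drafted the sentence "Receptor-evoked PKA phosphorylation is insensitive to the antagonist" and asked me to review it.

The sentence makes a claim about phosphorylation from a measurement of calcium, and it is probably wrong. Each readout has its own reserve. One small, saturated PKA pool may be enough to suppress calcium, while a lysate reports many substrates and pools. An antagonist that abolishes the analog's bands should be expected to remove part of the adenosine signal too.

She should blot the frozen lysates alongside an analog dose that gives similar uninhibited phosphorylation. After correcting for loading, she should report inhibition as 1 − (gain over basal with antagonist)/(gain over basal without it).

The calcium experiment also needs full adenosine curves, because a saturating dose can hide competitive inhibition. She should report both maxima and ΔpIC50, control minus inhibited, with 10^ΔpIC50 giving the fold shift. A shift of a few fold with an intact maximum would be entirely compatible with fainter bands.

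These expectations rest on limited evidence, and her lysates will test them. Until then, she can say only that maximal calcium suppression was preserved.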